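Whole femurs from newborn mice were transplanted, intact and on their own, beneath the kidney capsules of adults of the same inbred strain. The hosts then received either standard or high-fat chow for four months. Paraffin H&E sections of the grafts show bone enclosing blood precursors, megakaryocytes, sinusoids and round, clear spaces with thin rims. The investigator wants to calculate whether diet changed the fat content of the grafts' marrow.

Most people would outline the clear spaces and divide their area by the marrow area, and here that is correct. The reason follows from how a hole gets into a section.

An adipocyte consists mostly of one lipid droplet. Processing solvents remove the droplet, leaving a smooth opening with a thin border. Vessels and tears also leave openings, but their linings, contents or ragged outlines usually give them away.

In grafts delivered in Matrigel, retained gel can add round spaces that resemble fat even after eight weeks. In general, therefore:

Clear area = adipocyte area + vessel and tear area + retained gel area.

When gel was implanted, H&E cannot reliably separate the first and last terms, and perilipin plus a lipid stain on frozen tissue is needed. These femurs went in on their own, so the last term is zero. Packed cells in an implant can also be inflammatory, but these lie within an intact bone's medullary cavity and already show the precursors, megakaryocytes and sinusoids of marrow.

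Removing vessels and tears thus leaves adipocyte area, which leads to the routine procedure.

1. Code the slides to conceal diet, and choose several evenly spaced sections through matching regions of each femur, because fat varies along a bone.
2. Trace the marrow compartment, leaving out bone and damaged regions.
3. Select the smooth, round or oval spaces, rejecting vascular lumens.
4. Calculate fat percentage as 100 × summed adipocyte area ÷ summed marrow area, with adipocytes included in the denominator.
5. Compare diets using one value per host, since sections from the same animal are not independent.

With representative sampling, area fraction estimates volume fraction. The investigator can report marrow adiposity directly from the existing slides.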